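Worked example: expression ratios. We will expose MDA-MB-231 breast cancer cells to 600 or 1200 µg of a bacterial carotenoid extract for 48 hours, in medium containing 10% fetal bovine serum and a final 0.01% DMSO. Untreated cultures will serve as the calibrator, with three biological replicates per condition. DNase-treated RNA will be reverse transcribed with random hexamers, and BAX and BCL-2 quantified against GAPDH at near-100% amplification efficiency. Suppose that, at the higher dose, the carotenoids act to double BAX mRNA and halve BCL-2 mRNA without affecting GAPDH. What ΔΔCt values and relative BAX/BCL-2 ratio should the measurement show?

Let's follow the signal from the dish to the Ct. The extract arrives with DMSO, which our untreated calibrator lacks, so any solvent response would be credited to the carotenoids. However, 0.01% is only about 1.4 mM, tenfold below the routinely tolerated 0.1% and roughly a hundredfold below levels that commonly stress these cells. It is very unlikely to move either transcript appreciably, let alone twofold.

Some carotenoid may bind serum proteins, stick to plastic or remain undissolved with so little solvent. That affects how we describe the delivered dose, but we have stipulated that whatever reaches the cells produces the mRNA changes, so the calculation is unaffected.

Next we harvest the RNA. Losses from fewer cells or incomplete extraction affect GAPDH along with the targets and cancel on normalization. DNase removes genomic templates, and random hexamers copy each transcript with an efficiency that should be similar in treated and untreated samples, so differences between genes cancel against the calibrator. With GAPDH stable and product doubling each cycle, twice the BAX template crosses threshold one cycle earlier, and half the BCL-2 template crosses one cycle later.

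Taking ΔCt as target minus GAPDH, and ΔΔCt as treated minus untreated, we should see a ΔΔCt of about −1 for BAX and +1 for BCL-2 at the higher dose. Using 2^(−ΔΔCt), these give relative expression values of 2 and 0.5, so the BAX/BCL-2 mRNA ratio is about 4 times that of untreated cells.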